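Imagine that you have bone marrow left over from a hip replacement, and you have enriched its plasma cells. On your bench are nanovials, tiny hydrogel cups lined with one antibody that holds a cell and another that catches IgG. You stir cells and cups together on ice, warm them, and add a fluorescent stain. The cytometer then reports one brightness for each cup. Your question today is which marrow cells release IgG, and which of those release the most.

Now ask yourselves whose IgG is in each cup. During loading, all the cups sit in the same liquid, and even chilled plasma cells leak a little antibody. It lands next door, no wash will lift it off, and a silent cell gets credit for its neighbor's work.

So we set a decoy. Before the cells touch a single cup, give them unconjugated, soluble anti-IgG at about 25 µg/mL, and leave it in through the cold loading hour. Then rinse the cups twice with cold buffer on a 20 µm strainer. Why before warming? Because the decoy would just as readily take the antibody you came to measure.

Next, allow about 30 minutes at 37 °C and stain on ice. Wait much longer and the cups can fill, so that a middling producer looks like a champion.

That dose rests on limited experience with cultured cells, so try your marrow with and without it. Cups holding surface IgM or IgA cells should get dimmer, while the brightest IgG cups hold steady.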